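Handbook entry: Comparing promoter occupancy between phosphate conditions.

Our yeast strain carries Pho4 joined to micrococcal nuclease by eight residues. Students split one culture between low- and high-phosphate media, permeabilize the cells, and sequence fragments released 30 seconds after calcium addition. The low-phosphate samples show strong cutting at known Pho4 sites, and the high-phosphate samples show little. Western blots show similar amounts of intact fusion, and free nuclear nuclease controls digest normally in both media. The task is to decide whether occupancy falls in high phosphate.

1. Establish whether the construct can cut. A short linker can leave a bound factor without a signal, probably when the tagged end sits too far from DNA. An expressed fusion that never cleaves should be rebuilt with about 33 linker residues. This same fusion cleaves its targets in low phosphate, so its reach is adequate. Keep the strain.

2. Multiply fragment-end counts by genome size divided by mapped fragments. This puts libraries of different depths on a common scale.

3. Subtract the equally normalized free nuclease control for each medium, because promoter accessibility can change with phosphate supply.

4. Align known sites by motif strand and average the ends per base across 100 bp windows. Use the same sites in both conditions, with random regions as a baseline, so that site selection cannot create a difference. The existing 30-second samples are suitable because they precede most background digestion.

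5. Report a reproducible drop as reduced Pho4 occupancy in high phosphate. The fusion is present and able to reach DNA, so the ordinary interpretation stands.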